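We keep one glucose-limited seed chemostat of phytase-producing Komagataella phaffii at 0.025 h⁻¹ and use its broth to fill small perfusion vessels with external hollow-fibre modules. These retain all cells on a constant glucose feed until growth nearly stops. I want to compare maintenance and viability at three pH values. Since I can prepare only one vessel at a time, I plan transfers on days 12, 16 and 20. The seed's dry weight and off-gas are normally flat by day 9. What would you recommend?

Give every vessel seed of the same limited age. Either prepare all three vessels before a common transfer, or start a fresh seed for each. Inoculate about 280 hours before transfer, which gives seven volume changes, and confirm steady state. If a module is late, inoculate later.

Your perfusion vessels are retentostats, and your schedule ties pH to time spent in the chemostat. Flat readings and few intervening generations do not show that cells will cope equally with scarcer glucose. Seed held about a week longer may need nearly twice the maintenance glucose, with lower viability and biomass yield, so your last pH could look harmful merely because it came last.

For each vessel, fit maintenance from biomass accumulation, allowing for dead cells and for glucose spent on growth and phytase. Compare the curve with a prediction from slow chemostats of your strain, and check seed age, fibre leakage and feed if it falls short. Analyze unmatched transfers separately.

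The evidence is slim and gives no safe cutoff. To find your window, replicate two seed ages at one pH.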